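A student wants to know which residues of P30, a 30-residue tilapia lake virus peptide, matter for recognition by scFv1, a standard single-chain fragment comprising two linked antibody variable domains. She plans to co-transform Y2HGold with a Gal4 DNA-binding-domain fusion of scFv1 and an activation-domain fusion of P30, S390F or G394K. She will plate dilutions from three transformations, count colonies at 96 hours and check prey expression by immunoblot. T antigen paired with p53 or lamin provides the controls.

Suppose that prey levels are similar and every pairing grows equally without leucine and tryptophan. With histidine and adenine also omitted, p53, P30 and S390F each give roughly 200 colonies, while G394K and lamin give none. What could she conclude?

A wrong conclusion would most plausibly arise from growth that does not depend on antibody binding, which the p53 and lamin controls cannot reveal because they contain neither scFv1 nor P30. The scFv1 bait might activate the reporters alone. However, it would then also support growth with G394K, which gives no colonies despite equal transformation and similar prey expression.

Alternatively, the P30 prey might activate the reporters by binding Gal4 or promoter DNA. This short peptide would have to do so strongly enough to satisfy both selections, and lose that ability through one substitution. That is unlikely, although pairing it with empty bait vector would check it. Poor folding of scFv1 in the reducing yeast interior, where its disulfides form badly, would tend to abolish all binding, so the selective growth suggests that enough folds correctly.

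She can conclude that scFv1 recognises P30 in yeast, that G394K reduces the interaction below detection, and that S390F is tolerated. Position 394 therefore matters, although lysine could disrupt binding through bulk, charge or backbone shape without glycine being a direct contact. Serine 390 is not essential, but equal colony counts at 96 hours do not establish equal affinity.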